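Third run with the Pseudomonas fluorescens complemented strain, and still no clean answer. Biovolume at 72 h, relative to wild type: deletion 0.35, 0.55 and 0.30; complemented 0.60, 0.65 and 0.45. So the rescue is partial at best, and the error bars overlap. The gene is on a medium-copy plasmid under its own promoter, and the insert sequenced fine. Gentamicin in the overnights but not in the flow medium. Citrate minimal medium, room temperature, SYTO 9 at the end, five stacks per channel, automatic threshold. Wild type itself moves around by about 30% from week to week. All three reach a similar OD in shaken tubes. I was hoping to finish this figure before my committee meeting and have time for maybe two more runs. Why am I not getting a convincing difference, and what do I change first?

My best bet is plasmid loss during 72 hours without selection, with weekly variation obscuring a real partial rescue. Your complemented strain beats the deletion in all three runs, by 0.25, 0.10 and 0.15, so overlapping error bars undersell it.

Check retention first. Recover cells from a 72 h channel, plate without antibiotic and patch 100 colonies onto gentamicin. Passaging for three days without selection gives a rough answer meanwhile. If many are sensitive, add gentamicin to the flow medium, with empty vector in the wild type and deletion, after checking that all three grow equally.

If about 90% or more retain it, suspect excess gene dosage, then polarity on a downstream gene or a second mutation. Single-copy mini-Tn7 complementation solves both loss and dosage, so start building it now. RT-qPCR of the downstream gene tests polarity, and an independent deletion isolate tests for a second mutation.

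Loose or dead cells may also be inflating the deletion's biovolume, since gentle flow leaves them behind and SYTO 9 stains them. Before staining, flush every channel identically at a higher flow that leaves a spare wild-type channel intact, comparing fields before and after in transmitted light. Add propidium iodide to check that what stays is alive.

For both remaining runs, use two or three channels per strain and about ten stacks at preset positions away from the inlet. Hold the temperature steady, since room temperature could explain the drifting wild type. Reanalyse your existing stacks with one consistent threshold if acquisition settings matched.

Plot runs as paired points and analyse log biovolume with run as a block, keeping changed conditions separate. Partial rescue plus retention data is a respectable committee figure.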